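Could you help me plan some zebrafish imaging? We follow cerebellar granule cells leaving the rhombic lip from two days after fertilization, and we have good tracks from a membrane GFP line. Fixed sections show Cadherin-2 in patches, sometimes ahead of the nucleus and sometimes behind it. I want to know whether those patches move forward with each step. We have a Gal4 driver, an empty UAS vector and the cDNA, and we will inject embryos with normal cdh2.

Fluorescence in these movies can mark cadherin without coming from a working cadherin, because a reporter can pair sideways with the cell's own protein. That matters because overexpressed full-length Cadherin-2 can arrest these neurons.

Above all, remove the tail as well as adhesion. A non-adhesive cadherin with its tail resembles a dominant negative, probably competing for catenins, and can leave healthy-looking, polarized cells stranded at the rhombic lip.

1. Retain the signal peptide, prodomain and first extracellular repeat, EC1. Delete EC2–EC4. Retain EC5, the transmembrane segment and the few charged residues just after it. Replace the remaining tail with mCherry.
2. Compare the brightest cells with reporter-negative neighbors for departure, chain formation, speed and direction. Include an ectodomain-deleted, tail-bearing construct as a positive control for disruption. Tolerance is known for heat-shock induction near migration onset, so recheck it under sustained Gal4 expression.
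3. Confirm colocalization and co-immunoprecipitation with differently tagged full-length Cadherin-2.
4. Use your membrane GFP to distinguish surface clusters from Golgi and vesicles.
5. Split each cell into front, middle and rear thirds, and divide each third's fluorescence by the cell total. Score resting and elongating phases separately, since the front's share can more than double between them.
6. To see whether clusters actually travel, swap mCherry for a photoconvertible protein, adjusting your membrane color to suit. Convert a small patch and follow it through one step, roughly 45–60 minutes.

Take the controls seriously, because support for this design is limited to one cell type, and the risk of keeping the tail is inferred from the dominant negative. The reporter may not fully match native distribution. It cannot serve for rescue, for studying tail-dependent regulation or in cells lacking Cadherin-2. If you need quantitative native localization, tag the endogenous gene.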